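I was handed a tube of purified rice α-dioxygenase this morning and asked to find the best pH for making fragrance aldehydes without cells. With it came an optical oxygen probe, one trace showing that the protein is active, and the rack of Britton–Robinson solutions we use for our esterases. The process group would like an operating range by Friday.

Every oxygen slope I record will come from the enzyme responding both to pH and to the chemicals holding that pH. That rack puts phosphate into every reaction, and phosphate can cost an isolated α-dioxygenase much of its activity. Since the loss may shift with protonation, even percentages could give me a falsely tight operating range.

Could I swap in HEPES or MOPS? They are suspect too, as is PIPES. I'll make three separate buffers, each 0.1 M in the assay: acetate at pH 6, Tris–HCl from 7 to 9, and glycine–NaOH from 9 to 10.

My benchmark will be Tris at pH 7 and 25 °C, with 2 mM myristic acid and 1% Triton X-100. I'll read the pH before and after each run, since acetate at 6 and Tris at 7 hold it weakly.

Each buffer gets its own line on my graph, so any mismatch at pH 9 stays visible. A narrow peak will need a second buffer to convince me. Little is known across this family, so I'll also compare the rack against my buffers at equal pH.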